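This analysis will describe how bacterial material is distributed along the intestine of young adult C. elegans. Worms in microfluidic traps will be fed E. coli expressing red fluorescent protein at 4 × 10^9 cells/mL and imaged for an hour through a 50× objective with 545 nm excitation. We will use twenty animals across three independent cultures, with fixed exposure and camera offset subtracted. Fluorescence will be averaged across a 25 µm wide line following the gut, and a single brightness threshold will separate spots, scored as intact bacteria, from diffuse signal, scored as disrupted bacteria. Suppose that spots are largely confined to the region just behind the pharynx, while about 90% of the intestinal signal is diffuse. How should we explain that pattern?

Let's start with what the camera sees: red emission from anything excited at 545 nm. An intact bacterium concentrates its fluorescent protein into a spot, while a broken one releases it into the lumen, where red proteins generally remain detectable for a while.

Could the worm itself supply the diffuse signal? Subtracting camera offset does not remove autofluorescence, and our 25 µm line includes intestinal cells. However, gut granules fluoresce mainly under ultraviolet and blue excitation, and red autofluorescence becomes prominent chiefly with age. Without labelled bacteria, we would expect faint granules in the gut wall. To explain our pattern, that background would have to rival a lumen full of bright protein from dense food, which is unlikely in young adults. A few worms fed unlabelled bacteria would quantify this small correction.

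Next, could intact cells look diffuse? Defocus, movement or crowding can put some below the threshold, and averaging across the line reduces their contrast. That makes the percentage approximate. But we can resolve spots anteriorly with the same optics, and young adults grind efficiently, so a large hidden population of intact cells is the less likely explanation.

We should therefore read the pattern as rapid bacterial disruption. The grinder breaks most cells, the few that pass intact are seen just behind the pharynx and are soon lysed, and their released contents spread along the intestine. We should report 90% as the diffuse share of fluorescence at this threshold, since it is not an exact fraction of bacteria killed.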